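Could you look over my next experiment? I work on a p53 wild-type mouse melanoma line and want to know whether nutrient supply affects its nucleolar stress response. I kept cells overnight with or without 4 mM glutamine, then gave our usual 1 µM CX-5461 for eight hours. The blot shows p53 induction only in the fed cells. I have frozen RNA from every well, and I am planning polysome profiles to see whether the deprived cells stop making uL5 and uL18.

Hold the polysomes until you know that the drug worked. In glutamine-deprived cells, 1 µM CX-5461 can fail even to lower pre-rRNA, leaving p53 flat although uL5 and uL18 are still being made.

1. Run RT-qPCR for the mouse 5′ external transcribed spacer on your frozen RNA, normalising each treated sample to vehicle in the same medium.

2. Repeat the experiment with 16 hours of preconditioning and eight hours of vehicle, 1, 3 or 10 µM in both media. If you can afford only one dose without glutamine, use 10 µM, which can restore both the pre-rRNA fall and the p53 rise.

3. Include an MDM2 inhibitor to confirm that p53 can accumulate.

4. Adopt the lowest dose that moves both readouts. If neither moves, suspect the dose. Downstream experiments become worthwhile if pre-rRNA drops while p53 stays flat.

The rescue evidence comes from cultured colorectal cancer cells, so your melanoma line may need another concentration. Because CX-5461 also targets topoisomerase II, measure γH2AX and check that uL5/uL18 knockdown removes any recovered response.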